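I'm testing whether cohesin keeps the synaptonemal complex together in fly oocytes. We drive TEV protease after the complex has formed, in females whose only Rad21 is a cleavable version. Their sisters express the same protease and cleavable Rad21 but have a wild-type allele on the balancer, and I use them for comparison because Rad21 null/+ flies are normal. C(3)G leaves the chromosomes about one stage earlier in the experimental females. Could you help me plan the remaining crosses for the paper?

Your comparison sisters are also having Rad21 cut out of their chromosomes. A null/+ female builds with subunits that stay intact, whereas these females incorporate cleavable subunits and then lose them. That can give roughly half the full phenotype, so your one-stage shift may be a considerable underestimate.

1. Reclassify these sisters as a partial-loss group.
2. For each target genotype, collect siblings lacking the protease as the negative control. Keep the TEV transgene heterozygous in the parent to obtain them. This change matters most.
3. Express TEV with only wild-type Rad21 to test toxicity, and examine uninduced null/+ females to test dosage. Both should match the negative controls.
4. Confirm normal assembly, stage chambers by equatorial size, and record when C(3)G becomes nucleoplasmic with only dots on chromatin.
5. Score about 30 ovarioles per genotype, comparing each group with its uninduced control by Mann-Whitney test.
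6. Repeat with another cleavage position and with deGradFP to check for fragment effects.

Results in heterozygotes are mixed across labs, so measure their shift in your own stocks.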